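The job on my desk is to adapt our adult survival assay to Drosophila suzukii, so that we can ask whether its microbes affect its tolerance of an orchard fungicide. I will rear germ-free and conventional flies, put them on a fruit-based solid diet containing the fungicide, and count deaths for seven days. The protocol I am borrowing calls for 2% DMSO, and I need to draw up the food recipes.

I shouldn't copy that 2% into the recipes. In young Oregon-R adults of D. melanogaster drinking sucrose solution, 2.5% DMSO is enough to kill germ-free flies, though conventional flies tolerate it. Whether this carries over to my species, solid food or 2% remains open. If it does, I could credit microbes with fungicide protection when the extra deaths came from the solvent.

My starting recipe will be 250 µL of 400× stock per 100 mL of food, giving 0.25% for germ-free and conventional flies alike. That level needs checking in this species too, before I commit a whole dose series.

I will keep both groups for seven days on fungicide-free fruit diet with 0%, 0.25% or 2% DMSO, in triplicate vials. Once I see good survival at 0%, the more sensitive group sets the level for both. I can retain 2% only if it matches solvent-free survival in each. Then I will run the fungicide series at the chosen level, with both controls for each group.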